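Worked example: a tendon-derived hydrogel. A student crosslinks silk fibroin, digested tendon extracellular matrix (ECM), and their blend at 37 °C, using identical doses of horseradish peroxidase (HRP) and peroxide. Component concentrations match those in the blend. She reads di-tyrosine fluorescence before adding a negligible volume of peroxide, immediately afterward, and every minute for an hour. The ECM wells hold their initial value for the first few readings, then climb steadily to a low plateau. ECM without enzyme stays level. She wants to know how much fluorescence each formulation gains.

The ECM-only trace never goes below its starting value, even though those wells contain both enzyme and peroxide. That observation settles the choice of baseline.

Some ECM digests lose background fluorescence for about ten minutes after the reaction begins, and lose more at higher peroxide doses. Neither an initial reading nor a peroxide-free control captures the loss, so ordinary subtraction understates the gain. For such material, the ECM-only curve must be zeroed at its minimum. Here, readings a minute apart would have revealed such a dip, and none appears. Ordinary baseline subtraction is adequate.

First, take each well's pre-peroxide reading as F(0). This is appropriate because the addition barely changed the volume. With appreciable dilution, the first reading after addition would serve instead.

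Second, calculate F(t) − F(0) for every well at every time. The enzyme-free wells are level, so they show no drift to account for.

Third, average the replicates to obtain S(t) for silk, E(t) for ECM, and B(t) for the blend. Report each plateau with its spread across wells. These are the gains the student wanted.

Fourth, plot B(t) beside S(t) + E(t). The components need not behave together as they do apart, so B(t) − E(t) should not be labeled as silk crosslinking. Fluorescence alone cannot establish the cause of any gap between the curves.

Finally, test gelation separately, for example by inverting a tube of each formulation. ECM can gain fluorescence without becoming a stable gel.

This analysis applies to the batch and doses tested. When either changes, the student should inspect the early ECM-only readings again.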